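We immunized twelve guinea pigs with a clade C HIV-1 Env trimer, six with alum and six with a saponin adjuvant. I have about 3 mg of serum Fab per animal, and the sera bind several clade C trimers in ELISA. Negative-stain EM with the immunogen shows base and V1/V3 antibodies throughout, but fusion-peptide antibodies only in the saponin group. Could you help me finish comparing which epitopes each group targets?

Spend some remaining Fab on a second probe before interpreting that difference. The immunogen can miss antibodies, particularly at conserved gp41 sites, even throughout a group. A related trimer may expose them by shedding dominant strain-specific binders, although that explanation is untested.

1. Choose a stable, native-like trimer from your ELISA panel that the animals never received and that conserves the fusion peptide.
2. For all twelve animals, incubate 0.5–1 mg Fab overnight with 15 µg of each trimer separately, then purify by size exclusion. Keep conditions identical and particle counts similar. Repeating the immunogen complex checks sampling variation.
3. Score epitopes and disassembly by animal and probe. Take the union as each animal's minimum repertoire, since the new trimer may lose V1/V3 responses.
4. Compare adjuvants on each probe and on the union.

If alum animals now show fusion-peptide antibodies, your original difference may reflect dominance or detectability. Evidence on how often this happens is thin, so check remaining negatives by competition and report them as "not detected with these probes."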